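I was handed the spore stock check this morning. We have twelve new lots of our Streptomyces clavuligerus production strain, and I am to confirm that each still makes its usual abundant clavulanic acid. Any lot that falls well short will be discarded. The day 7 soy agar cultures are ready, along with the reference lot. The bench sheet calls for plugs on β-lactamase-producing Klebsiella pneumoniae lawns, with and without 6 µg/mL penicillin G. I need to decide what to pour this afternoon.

Could this dose mislead me? It could if I were hunting weak producers, since partly inhibited enzyme can probably still clear so little penicillin. Then I would want 0, 6 and 60 µg/mL before calling anything negative. But I am checking for abundant production, and a lot too feeble to show at 6 gets discarded either way. The bench sheet stands. I will add 10 µL of 60 mg/mL stock per 100 mL of agar, pour the penicillin-free partners, and compare each lot's penicillin-dependent zone with the reference.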